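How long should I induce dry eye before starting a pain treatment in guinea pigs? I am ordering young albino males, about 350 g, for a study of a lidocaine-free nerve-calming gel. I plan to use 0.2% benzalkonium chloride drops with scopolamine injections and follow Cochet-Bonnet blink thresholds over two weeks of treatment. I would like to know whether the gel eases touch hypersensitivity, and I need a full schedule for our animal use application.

The natural first try is to induce for one or two weeks, take a baseline and start the gel. With your regimen, that risks landing in a period of numbness. Those who run it find swollen, sometimes ulcerated, almost insensitive corneas around day 10, which are easily mistaken for permanent denervation or a failed model.

With dosing unchanged, the swelling and ulcers mostly resolve by day 21, while epithelial damage and low tear production remain. The corneas are hypersensitive by then and stay so through day 35. Acute surface injury is one possible reason for the early numbness, but it is untested, and you do not need the cause to plan the study.

1. Put veterinary monitoring and humane endpoints in your application. Describe the severe early corneal injury so that everyone is prepared for it.

2. Instill benzalkonium chloride in both eyes three times a day, and inject 0.5 mg of scopolamine hydrobromide subcutaneously four times a day. Run saline controls in parallel.

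3. Keep dosing through the numb stretch as far as welfare allows.

4. Measure the baseline on day 21. This is the choice that matters most. Randomize when ulcers have largely healed and model animals blink at a longer, softer filament than the saline animals do.

5. Apply the gel from day 22 through day 35, continuing both inducing agents. The schedule has proved workable, though there has been no comparison with different start days or with halting induction.

6. Assess the gel against untreated model animals tested at the same visits. Sensitivity usually goes on increasing, so a helpful gel might show little change from its own baseline.

7. Check the surface and nerves before calling lower sensitivity a benefit, since further damage can produce the same reading.

Apply for 35 days of continuous induction, with baseline on day 21 and gel starting the next day.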